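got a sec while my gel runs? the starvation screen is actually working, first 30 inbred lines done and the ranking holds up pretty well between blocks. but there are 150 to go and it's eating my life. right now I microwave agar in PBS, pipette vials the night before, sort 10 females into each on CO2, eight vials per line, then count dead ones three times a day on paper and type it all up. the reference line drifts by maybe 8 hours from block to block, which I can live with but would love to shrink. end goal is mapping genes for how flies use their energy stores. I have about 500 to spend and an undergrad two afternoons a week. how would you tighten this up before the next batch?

I'd let a camera do the counting, run fewer vials per line and check the medium.

1. Spend about 300 on a Raspberry Pi, camera and infrared lighting. Photograph vials lying in a single layer every 15 minutes, then score when each fly stops moving. Check how many vials you can resolve, and validate against hand counts for one block before adding cameras. Borrowed activity monitors are easier, but hold only 32 flies each.

2. Drop to four or five vials per line, split across two blocks, since mapping gains more from lines than replicates. Subsample your existing data first to check that the ranking holds.

3. Flies on PBS agar can die sooner than their reserves require, so you may partly be mapping tolerance of the medium. Whether that changes rankings is uncertain, so first run six lines spanning your range on both PBS and 2% agar with only the holidic diet's salts, trace metals and buffer. If ranks agree, keep PBS, which is quicker. Otherwise, switch and redo the first 30.

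4. Tackle drift through rearing, which sets fat stores. Fix parent numbers, laying time, food recipe and mating status, and use flies aged 3 to 5 days. Start at the same hour, at 25°C with steady humidity.

5. Have the undergrad sort flies two days ahead, so they recover from CO2 on food, and pour a week's vials with a repeating dispenser. Refrigerate them bagged, and replace water lost in microwaving.

6. Keep eight reference vials per block, add two already measured lines, and fit block in your model.

If imaging disappoints, count twice daily straight into a spreadsheet, recording actual times. Either way, freeze spare fed females from each line, so triglyceride assays can later help separate storing more from spending slowly.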